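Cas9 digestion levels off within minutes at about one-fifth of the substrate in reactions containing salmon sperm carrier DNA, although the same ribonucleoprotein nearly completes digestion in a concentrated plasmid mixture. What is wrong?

Most likely the carrier is trapping your ribonucleoprotein. Sheared salmon sperm DNA can inhibit Cas9 far more than the same mass of plasmid, so cleavage starts quickly but plateaus low. Why is uncertain, but its diverse sequences, many ends and any single strands may contribute.

- To confirm, add fresh ribonucleoprotein at the plateau. Another burst means active enzyme ran out. Preincubating with carrier before adding substrate should also lower the plateau.
- To fix it, use less carrier. Try 0, 0.01, 0.05 and 0.2 mg/mL, comparing plateau as well as rate. Using unboiled, double-stranded carrier, or treating yours with S1 nuclease and repurifying it, may help, but still titrate it.
- If inhibition persists at low doses, suspect contaminating RNA or partial genomic matches. Try RNase followed by thorough cleanup, or a second guide.

Check that EDTA in the stock isn't consuming your magnesium, too. If you just need background DNA, stay with the plasmid.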